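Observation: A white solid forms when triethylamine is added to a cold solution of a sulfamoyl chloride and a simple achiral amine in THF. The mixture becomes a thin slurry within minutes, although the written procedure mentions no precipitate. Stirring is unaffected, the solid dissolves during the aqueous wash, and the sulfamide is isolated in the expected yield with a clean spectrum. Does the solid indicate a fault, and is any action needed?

No, there is no fault and no action is needed. The solid is almost certainly triethylammonium chloride. The coupling releases one equivalent of hydrogen chloride, which the triethylamine captures, and the resulting salt is poorly soluble in THF, especially when cold. It dissolves readily in water, which is why it disappears during the wash.

A slurry forming within minutes is normal for this reaction, and written procedures often leave it out because it is so routine. The expected yield and clean spectrum confirm that the preparation is working as intended. The amount of solid is not a reliable measure of completion, however, so continue to judge the endpoint by TLC or LC-MS.

Run it the same way next time, and add a line to the procedure saying that a white precipitate is expected, so that the next operator does not warm the mixture or add solvent to clear it. There is no need to filter it off before an aqueous workup.

The solid only becomes a practical concern at a much larger scale or higher concentration, when the slurry can thicken enough to stall a magnetic bar. In that case, use an overhead stirrer or a little more THF, and add the triethylamine slowly enough to keep the mixture cold.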